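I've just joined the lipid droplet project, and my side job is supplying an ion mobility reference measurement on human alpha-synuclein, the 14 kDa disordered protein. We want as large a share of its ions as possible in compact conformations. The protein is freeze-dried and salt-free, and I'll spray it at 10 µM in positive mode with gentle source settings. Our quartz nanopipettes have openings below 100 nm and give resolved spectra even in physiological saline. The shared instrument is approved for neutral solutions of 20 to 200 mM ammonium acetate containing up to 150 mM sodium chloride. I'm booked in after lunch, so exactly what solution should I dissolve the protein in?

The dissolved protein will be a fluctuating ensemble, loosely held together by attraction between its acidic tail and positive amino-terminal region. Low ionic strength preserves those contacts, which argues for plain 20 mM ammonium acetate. Will that advantage still be there once the solvent has gone? Drying is fast and your source settings are gentle, both of which favour some memory of the starting ensemble. Compact chains also tend to acquire fewer charges, leaving less repulsion to stretch them afterwards. On the other hand, your narrow tips make sodium chloride usable, and attached sodium could conceivably tie a dried chain together.

Those considerations do not settle the balance. It takes experimental evidence, of which there is only a little, to say that the solution effect usually prevails for alpha-synuclein. Added salt shifts its ions towards higher charge and larger cross sections, and sodium adducts do little to offset this. You could see it by spraying a second aliquot containing sodium chloride and comparing the whole charge distribution.

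The same concern applies to ammonium acetate. It leaves during drying, but until then it screens the contacts between the two ends like any other salt, so the bottom of the permitted range is best.

Make up the protein at 10 µM in 20 mM ammonium acetate, pH 7, with no sodium chloride. Higher ionic strength is likely to reduce your compact share.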